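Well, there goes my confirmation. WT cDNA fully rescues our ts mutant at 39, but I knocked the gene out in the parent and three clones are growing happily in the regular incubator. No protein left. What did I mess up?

Probably nothing. You've tested the knockouts at 37, but the phenotype is at 39. The gene may only be needed at high temperature, in which case your mutant could simply be a loss-of-function allele. Plate all three knockouts, the parent and the ts mutant at your permissive temperature, 37 and 39. If the knockouts fail at 39 and WT cDNA rescues them, you have your confirmation.

If they grow at 39, first check that they're true nulls. Exon skipping or a downstream start can leave functional protein that your antibody misses, and an essential gene selects for exactly those clones. Sequence the alleles and the transcript, try an antibody to another region, and delete a critical domain or the whole coding region if in doubt.

If they really are null, either they adapted during cloning, the mutant depends on a second mutation, or your cDNA is a dosage suppressor of a defect elsewhere. Acute depletion in the parent at 39 tests adaptation. For the other two, correct the endogenous variant in the mutant, which should restore growth if it matters, and knock it into the parent to see whether it's sufficient. That also catches a mutant protein that does harm when warm.

Keep those knockouts, since they're an ideal background for comparing WT and mutant cDNAs.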